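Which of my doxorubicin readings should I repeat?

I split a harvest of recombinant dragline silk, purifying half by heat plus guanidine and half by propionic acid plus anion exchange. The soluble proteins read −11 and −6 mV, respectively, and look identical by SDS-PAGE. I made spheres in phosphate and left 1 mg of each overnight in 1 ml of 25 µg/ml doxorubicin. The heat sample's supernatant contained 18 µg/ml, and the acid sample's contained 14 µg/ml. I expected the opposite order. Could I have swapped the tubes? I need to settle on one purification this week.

The less negative silk in solution can become the more negative sphere, so your labels may be fine. Acid-purified material that bypasses guanidine can contain more beta-sheet, which may change the residues exposed during packing. Its spheres can reach around twice the negative zeta potential and take up substantially more cationic drug.

Loading is the concentration lost from solution, times volume, divided by sphere mass. Your readings give 7 µg/mg for heat and 11 µg/mg for acid, which is a plausible gap.

This behavior is not established across silks, so verify it. Measure both sets of empty spheres in 10 mM NaCl for zeta potential, and check porosity by electron microscopy. Repeat both incubations, adding separate tubes with net-neutral rhodamine B. Similar dye uptake alongside unequal doxorubicin uptake would favor electrostatics over surface area alone.

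If the gap holds, choose the acid route for capacity and then test release. You can get smaller, smoother particles by precipitating that stock and redissolving it in 6 M guanidine thiocyanate before dialysis, but you would have to measure charge and loading afresh.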